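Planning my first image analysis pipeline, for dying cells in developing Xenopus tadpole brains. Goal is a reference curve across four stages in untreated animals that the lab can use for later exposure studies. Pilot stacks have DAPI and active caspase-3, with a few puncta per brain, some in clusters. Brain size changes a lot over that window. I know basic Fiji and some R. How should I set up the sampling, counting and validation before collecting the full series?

I'd count every positive cell in one anatomically defined region, such as the tectum or the whole brain if you can image through it, and normalize to volume. With so few events, sampled fields would give mostly zeros. Start with manual or semi-automated counts, which will be quick at this density.

Stage by Nieuwkoop and Faber criteria and aim for about 10 to 12 animals per stage across at least three clutches, with every stage from each clutch. Keep temperature, density and fixation constant, and mix stages within staining batches. Take confocal stacks at roughly 0.5 µm per pixel and 1 to 2 µm steps, with fixed settings. Check penetration in the oldest brains first, since poor labeling could mimic a developmental decline. If it fades with depth, clear them or use serial sections throughout.

Write the counting rule before scoring. For example, one cell is a caspase-positive body associated with a nucleus, and fragments within one nuclear diameter count once. Record inseparable clusters separately, along with total positive volume. In Fiji, use Cell Counter on blinded stacks, and get region volume by outlining DAPI every few slices and interpolating the ROIs. If you automate, try background subtraction, a fixed threshold and 3D Objects Counter with a minimum size. Estimate nuclear density in a few subvolumes too, because packing changes with stage.

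Validate with a no-primary control and a positive control, such as irradiated or staurosporine-treated animals. Have two people score about three brains per stage, then compare any macro cell by cell on stacks you didn't tune it on, looking for errors that vary with stage.

In R, fit a negative binomial model with glmmTMB, using stage and clutch as predictors and log volume as an offset, with one row per animal. Report raw counts and densities, and use the pilot variance to finalize sample size. Later exposure studies will still need their own sibling controls.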